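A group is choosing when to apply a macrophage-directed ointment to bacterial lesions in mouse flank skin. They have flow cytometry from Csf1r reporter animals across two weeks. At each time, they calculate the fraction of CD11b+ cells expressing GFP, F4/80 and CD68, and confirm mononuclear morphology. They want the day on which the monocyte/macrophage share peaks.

A gate counts everything bearing its markers. Its fraction is therefore P = M + G + O, representing monocytes/macrophages, marker-positive Ly6G+ cells and others. Ly6G+ cells, probably not monocyte-derived, can pass all four checks, so agreement cannot remove G. Because G can rise late, P can peak while M falls.

Stain Ly6C and Ly6G (1A8) at each time, and recalculate with only Ly6G− cells in the numerator. This leaves M + O, an upper bound on M. CX3CR1 reporter expression supports the assignment. Evidence comes mainly from viral infection, so measure whether G matters here.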